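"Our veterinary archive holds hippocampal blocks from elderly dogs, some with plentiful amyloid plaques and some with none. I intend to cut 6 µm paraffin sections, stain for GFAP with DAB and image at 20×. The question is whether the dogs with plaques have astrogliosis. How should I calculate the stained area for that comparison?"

Calculate it once for all staining and once for large clusters alone. In mice with many plaques, overall hippocampal GFAP coverage can be lower than in controls even though clustered coverage is higher. Even in mice, labs report different results, so regard this as a possibility to check in your dogs.

Stain both groups in one run and hide their identities. Outline the hippocampus and its subregions, convert the images to 8-bit, and use a common threshold to obtain each region's positive percentage. Next, run Analyze Particles in ImageJ on that very mask to exclude small objects, and divide the surviving area by the same regional area.

Take most care over the size limit. The mouse value of 1400 µm² is for 40 µm DAB sections at 10×, and may not suit your thinner canine sections. Try a range, including smaller limits, at three nearby thresholds, and compare the masks with the originals. Co-stain for amyloid before describing any cluster as plaque-associated.

Give both values per dog and region. If clustered coverage is consistently higher without a higher total, treat that as evidence of focal astrogliosis.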